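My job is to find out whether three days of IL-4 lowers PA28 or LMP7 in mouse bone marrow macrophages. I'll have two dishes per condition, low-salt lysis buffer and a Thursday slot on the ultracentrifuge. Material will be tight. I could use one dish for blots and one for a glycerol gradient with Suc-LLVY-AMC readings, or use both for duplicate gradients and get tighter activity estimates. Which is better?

Duplicates would sharpen a measure of what all the proteasomes do together, whereas I've been asked about two particular pieces. If the rest of the system carries on without a piece, even a perfect measurement of output won't announce its absence.

Could that happen here? PA28 can disappear with hardly a dent in the peak. Perhaps 19S-capped particles dominate it, though that's untested. LMP7 gives way to β5, and I can't predict the consequence: lower, equal and higher cleavage are all on record, without an explanation. I could end up with beautiful duplicates and wrongly write “no effect”.

So one dish goes to blots. Cleavage isn't dependable for either loss, and I'll probe every sample for both PA28β and LMP7 at equal protein loads. A weaker band will count as depletion even beside a normal peak.

Given how findings differ between labs, I shouldn't assume that my assay is blind, either. Before using the IL-4 samples, I'll run wild-type and both knockout controls in my own buffer, with replicates, and note the size and direction of any shift.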